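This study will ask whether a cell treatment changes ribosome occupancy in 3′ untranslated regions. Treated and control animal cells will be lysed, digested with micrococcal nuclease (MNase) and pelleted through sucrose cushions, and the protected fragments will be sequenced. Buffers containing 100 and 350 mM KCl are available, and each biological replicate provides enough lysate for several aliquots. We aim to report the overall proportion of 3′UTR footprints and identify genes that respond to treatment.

The conventional analysis would regard the high-salt libraries as washed free of non-translating complexes and subtract them from the low-salt libraries to estimate background. That estimate could well be negative. Because 3′UTR footprints are salt-tolerant and more nuclease-sensitive than coding footprints, their share is expected to be higher at 350 mM and to decline with heavier digestion. We will therefore treat salt as a digestion variable.

**Calibration.** Split lysate will receive an MNase dose series at each salt concentration, with 5 mM magnesium, 5 mM calcium and constant detergent. The series will run from about 100 units for 40–60 minutes at room temperature to sixfold more enzyme for 2.5 hours. Existing evidence is limited and inconsistent between laboratories, so this step will establish whether the effect holds here.

**Matching.** Digestion will be assessed by sucrose gradients, footprint lengths and the 18S rRNA read share. A salt difference that disappears at matched digestion will be attributed provisionally to enzyme activity. Treated and control samples will be compared only within one buffer and at comparable digestion. If calibration supports it, we will use a mild 350 mM digest to retain the signal and forgo reading-frame analysis.

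**Quantification.** The endpoint is 3′UTR reads divided by all mRNA reads. For genes with at least 100 reads, this fraction will be compared with 3′UTR length divided by transcript length before any regulation is claimed.

**Signal character.** We will examine whether the fragments are shorter than coding footprints and whether their density declines smoothly across downstream stop codons. That pattern will count against readthrough.

**Origin.** Controls will comprise affinity purification of tagged ribosomes, a search for binding-protein motifs, and foreign RNA added before digestion to detect association after lysis. Signal that passes will be described as ribosome-associated, since it could represent either post-termination ribosomes or RNA held on ribosome surfaces.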